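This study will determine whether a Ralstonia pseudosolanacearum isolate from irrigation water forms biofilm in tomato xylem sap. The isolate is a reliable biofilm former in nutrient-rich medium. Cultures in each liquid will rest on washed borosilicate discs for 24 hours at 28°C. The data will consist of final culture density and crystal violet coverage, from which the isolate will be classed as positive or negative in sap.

The discs are bare glass, on which Ralstonia in still tomato sap can stop at microcolonies. Low coverage therefore cannot by itself justify a negative classification, or be attributed to nutrition alone.

Ample sap biofilm on bare discs will be classed as positive without further work. Poor biofilm will trigger a comparison with discs coated in carboxymethyl cellulose–dopamine, which increases coverage about sixfold in one strain. The gain for this isolate will be measured directly.

Discs will be coated overnight at 37°C in 20 mg/mL aqueous conjugate plus 20 µL of 1 M NaOH per mL, rinsed three times, and checked for a reduced water contact angle. Both surfaces will receive sap inoculated at OD600 0.1 and, separately, sterile sap. Coverage will be averaged over at least ten fields per condition.

For each surface, net coverage will equal inoculated coverage minus sterile coverage, which removes any staining of the coating. If net coverage is greater on coated discs, classification will use them. Otherwise, it will be deferred while nutrients, time and flow are examined.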